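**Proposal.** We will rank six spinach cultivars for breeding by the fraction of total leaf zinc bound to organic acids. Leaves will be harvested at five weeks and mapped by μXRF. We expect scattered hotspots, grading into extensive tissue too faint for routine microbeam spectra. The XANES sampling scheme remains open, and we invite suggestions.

**Review.** You want a total, but your probe reads only the richer parts. Checks made under that restriction will reproduce its bias. Pooled-DNA arrays illustrate this: they can inflate population differences, and reserved pools offer false reassurance because they are inflated too.

Off-hotspot points would be your reserved pools. Those giving clean spectra may remain moderately enriched, so matching the hotspots would reveal nothing about dilute zinc. Limited evidence suggests that spinach hotspots favour histidine and bulk tissue malate, so you would probably underestimate organic-acid binding and could misrank cultivars.

Please specify a hotspot-versus-bulk comparison for each cultivar. Collect bulk XANES from matched frozen leaves, with standards and calibration common to both measurements. Rank on the bulk malate-like fraction, stating that it can also include citrate-bound or hydrated zinc.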